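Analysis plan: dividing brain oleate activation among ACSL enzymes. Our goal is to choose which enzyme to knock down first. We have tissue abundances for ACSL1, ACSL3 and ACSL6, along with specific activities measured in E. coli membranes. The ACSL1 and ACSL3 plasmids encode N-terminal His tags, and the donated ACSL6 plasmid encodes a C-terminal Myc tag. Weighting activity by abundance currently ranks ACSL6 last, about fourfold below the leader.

The ranking will remain provisional until ACSL6 has been assayed with an unmodified C-terminus. Even a small extension there can depress its specific activity some tenfold relative to N-terminal tagging without abolishing it. A loss that large could have moved it from first place to last.

We will rebuild full-length ACSL6 with an N-terminal His tag and no trailing vector residues. Because the effect is thinly documented and not seen uniformly across labs, we will test the donated clone in parallel and apply no blanket multiplier. Literature constants from C-terminal fusions will not serve as substitutes.

Each enzyme will also have a separately expressed untagged control. Amounts will include monomers and dimers, measured with a calibrated antibody against the respective ACSL. Oleate series will use approximately 0.1 mM Triton X-100, optimized ATP between 1 and 20 mM, and less than 20% conversion.

After subtracting vector background and normalizing to enzyme amount, we will fit the kinetics, preferring untagged parameters wherever they diverge. Tissue abundance multiplied by specific activity at a common oleate concentration will determine the knockdown order.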